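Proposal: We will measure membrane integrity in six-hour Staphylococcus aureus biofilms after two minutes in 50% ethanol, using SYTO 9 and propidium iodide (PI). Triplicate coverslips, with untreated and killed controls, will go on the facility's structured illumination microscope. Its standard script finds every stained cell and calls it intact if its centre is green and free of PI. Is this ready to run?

Review: I paused over the use of stains to classify injured cells, because severe injury can remove what a stain reports. Cells killed by a fluorescent reporter virus, for example, can go dark and be scored as uninfected.

The corresponding risk is that bacteria apparently emptied of nucleic acids take no PI, yet keep SYTO 9 at their perimeter. Laboratories differ on this, but in widefield work it makes the green fraction only a ceiling on survival, and the green cells need checking.

That error requires the rim to be blurred into the interior. Your microscope separates the two, and your script reads the centre. A hollow cell will therefore enter the total without qualifying as intact, which is correct. Run the experiment as written.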